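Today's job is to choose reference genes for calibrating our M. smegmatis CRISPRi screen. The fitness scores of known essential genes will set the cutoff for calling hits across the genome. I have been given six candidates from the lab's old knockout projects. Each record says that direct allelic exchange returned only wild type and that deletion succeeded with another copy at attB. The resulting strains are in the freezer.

My cutoff will only be as good as those labels. The records show that mutants were hard to isolate, which might reflect recombination, competition or sucrose survival. If some are viable, I could set a lenient cutoff and miscall genes throughout the genome. I know of no reliable error rate, so I'll try removing each attB copy first.

Having confirmed it is the strain's last intact copy, I'll introduce a differently marked attB vector, empty in one transformation and carrying the gene in another, using equal DNA amounts. I'll select for the new marker alone, at the screen's temperature and on its medium, and wait for stragglers. Nulls must have lost the old marker and show no intact gene by PCR and Southern.

Then I'll compare verified replacements per microgram. Genes for which only the control succeeds enter my reference set. Those with similar yields are dispensable and come off the list. Very rare nulls get sequenced for suppressors, and strains that accept neither vector need regulated depletion. The cutoff stays provisional until then.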